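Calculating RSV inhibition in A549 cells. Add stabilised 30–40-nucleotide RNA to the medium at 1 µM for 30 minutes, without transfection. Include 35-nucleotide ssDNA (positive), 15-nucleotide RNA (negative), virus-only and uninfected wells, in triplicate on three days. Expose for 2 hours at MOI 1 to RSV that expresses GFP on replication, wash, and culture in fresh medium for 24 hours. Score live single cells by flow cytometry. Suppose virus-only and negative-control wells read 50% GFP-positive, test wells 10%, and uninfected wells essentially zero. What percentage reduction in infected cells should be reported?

The cytometer counts live single cells whose green fluorescence exceeds a gate. Here that fluorescence requires virus to enter, express its genome and produce mature GFP. The near-zero uninfected wells show that autofluorescence contributes almost nothing, so the question is whether the test RNA could hide infected cells.

One possibility is that the oligonucleotide binds GFP and suppresses its fluorescence. To mimic this result, it would have to push four of every five infected cells below the gate. However, GFP is made in the cytosol mostly after the wash, whereas untransfected oligonucleotide remains largely outside cells or within endosomes. The chromophore is also buried inside a protein barrel, and ordinary short nucleic acids have no general ability to quench it. The little RNA reaching the cytosol would need tight, specific binding and strong quenching of an accumulating protein, which is implausible here. Without real inhibition, the test wells should therefore read about 50%, as the short RNA wells do.

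A second consideration is that the percentage of positive cells is not proportional to infectious dose, because some cells receive more than one particle. A simple Poisson correction gives about 0.69 infectious events per cell in controls and 0.11 in test wells, a reduction of roughly 85%. That is a modest difference and describes a different quantity from the requested reduction in infected cells, so no correction is needed.

With essentially zero background, the calculation is 100 × (1 − 10/50), so the result to report is an 80% reduction in infected cells, measured as the GFP-positive fraction of live single cells at 24 hours. This corresponds to a fivefold decrease, or 40 percentage points, against either virus-only or negative-control wells. Each day's test wells should be normalised to that day's virus-only mean, with the ssDNA control reported alongside.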